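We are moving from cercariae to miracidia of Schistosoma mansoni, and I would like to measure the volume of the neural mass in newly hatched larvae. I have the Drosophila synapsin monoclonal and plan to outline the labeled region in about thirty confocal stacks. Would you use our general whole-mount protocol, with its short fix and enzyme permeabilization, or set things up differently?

Leave out Proteinase K and post-fixation. That treatment weakens synapsin labeling in cercariae, so regard it as a risk in miracidia, where faint edges would shrink your volumes.

An enzyme-free recipe does work in miracidia, although it is not proven best. Give them 2 hours in 4% formaldehyde in artificial pond water, then 20 minutes in 1% SDS in PBS. Rinse, block and add your monoclonal. Follow with 1:100 peroxidase secondary for 2 hours at room temperature, wash for 2 hours, and develop in 1:50 fluorescein tyramide. Take your volumes from that preparation.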